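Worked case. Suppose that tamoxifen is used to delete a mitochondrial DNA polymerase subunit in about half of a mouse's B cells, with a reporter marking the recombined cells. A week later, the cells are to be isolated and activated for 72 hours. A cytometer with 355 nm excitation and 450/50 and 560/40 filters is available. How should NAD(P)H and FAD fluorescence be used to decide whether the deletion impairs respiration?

Solution. Begin with the long interval between perturbation and measurement. A metabolite's level reflects its production, its consumption and the size of its pool. Over minutes, one of these can be changed almost alone. Over days, all may move, and the level ceases to be a dependable guide to any one rate.

Here the deletion restricts NADH consumption, which suggests a fall in FAD/(NAD(P)H+FAD). However, the mutants can miss nearly all of the NAD(P)H gain that accompanies activation, while FAD holds steady or rises, possibly through compensatory pathways. Their ratio then exceeds that of controls although they respire less, and a baseline comparison ranks the genotypes backwards. Because laboratories have obtained mixed results, the experiment must establish the direction for itself.

Prepare resting as well as activated cultures, and use reporter-negative cells of the same surface phenotype as internal controls. Verify that the reporter and antibodies affect neither channel. Equilibrate aliquots for 45–60 minutes in media containing and lacking glucose, then record both median intensities at constant temperature. Add oligomycin, titrated around 10 µM, and follow NAD(P)H to its plateau. Controls should show a rise that about 5 µM FCCP reverses. Interpret a high ratio with little oligomycin response as probable respiratory impairment, and confirm it by measuring oxygen consumption in sorted cells.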